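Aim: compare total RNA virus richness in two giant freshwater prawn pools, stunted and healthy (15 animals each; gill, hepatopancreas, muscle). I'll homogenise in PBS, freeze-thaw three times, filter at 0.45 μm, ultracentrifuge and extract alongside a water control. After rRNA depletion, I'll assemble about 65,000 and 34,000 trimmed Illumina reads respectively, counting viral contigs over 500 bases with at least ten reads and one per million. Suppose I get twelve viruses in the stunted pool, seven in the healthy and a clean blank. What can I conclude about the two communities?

The comparison depends on how abundant a virus must be to get counted. Ten reads out of 65,000 is about 154 per million, whereas ten out of 34,000 is about 294 per million. The one-per-million criterion therefore does nothing, and a virus needs nearly twice the relative abundance to register in the healthy pool. Assembly raises the barrier further: ten reads of 150 bases cover 500 bases only threefold, and when scattered across a 10 kb genome they will rarely form a qualifying contig. Several dozen reads may be needed.

That effect is large enough to explain the whole difference. A virus that just assembles from 40 reads in the stunted library would have about 21 in the healthy one at identical relative abundance, and could disappear from the count. Only five such cases are needed. This is plausible because viromes usually contain a few dominant members and many rare ones, while residual host and bacterial RNA consumes reads even after enrichment and rRNA depletion. The clean blank argues against reagent contamination but says nothing about missed viruses.

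Pooling imposes a further limit, since one heavily coinfected prawn could supply all five extra viruses. Even a real difference between pools need not characterise stunted animals generally.

The supported conclusion is that twelve and seven viruses were detected at these depths, assuming contigs from the same genome were counted together. Both are lower bounds. They establish neither greater total richness in the stunted pool nor the absence of any virus from the healthy one. Repeatedly subsampling the stunted library to 34,000 reads and reassembling would show how much of the gap survives equal effort, but would not recover rare viruses. Comparing total richness requires deeper sequencing, roughly millions of reads per pool, until accumulation curves flatten. Targeted RT-qPCR on individual prawns can then test the apparently stunted-only viruses.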